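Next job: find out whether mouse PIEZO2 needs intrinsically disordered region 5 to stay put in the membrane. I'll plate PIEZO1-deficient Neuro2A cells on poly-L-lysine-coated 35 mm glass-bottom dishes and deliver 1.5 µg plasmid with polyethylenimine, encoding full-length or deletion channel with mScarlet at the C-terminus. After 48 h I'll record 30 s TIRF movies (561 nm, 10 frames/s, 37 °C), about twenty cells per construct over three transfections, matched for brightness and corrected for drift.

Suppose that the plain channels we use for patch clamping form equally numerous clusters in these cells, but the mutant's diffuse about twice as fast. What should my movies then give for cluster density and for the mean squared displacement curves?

Let's ask what could make the channels we film behave differently from those we patch. The tag comes first, since each trimer carries three copies near the pore. A fluorescent protein that self-associates could crosslink channels and manufacture clusters, but mScarlet is monomeric and adds less than a tenth to the subunit mass. It might subtly alter gating, but we are measuring position, and both constructs carry it. To erase a twofold difference, it would have to disrupt whatever restraint region 5 provides, and we have no particular reason to expect that.

Poly-L-lysine also holds the basal membrane near the glass and could drag on proteins there. It would need to pin most clusters to hide the difference. Ordinary coating generally leaves membrane proteins mobile, and this intracellular deletion shouldn't change what touches the coating, so modest slowing of both is more plausible.

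We should therefore see about the same number of clusters per square micrometre, with the mutant's mean squared displacement initially rising about twice as steeply. We fit the first few lags to 4Dt plus an offset for localisation error and compare slopes. Both curves may bend at longer lags through confinement, with the mutant's likely staying higher.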